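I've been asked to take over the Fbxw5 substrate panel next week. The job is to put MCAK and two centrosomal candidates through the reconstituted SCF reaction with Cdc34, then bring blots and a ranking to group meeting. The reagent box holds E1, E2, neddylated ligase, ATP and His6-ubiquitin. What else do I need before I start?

I need untagged ubiquitin. This ligase modifies MCAK sluggishly with the His6 version and much faster with untagged, so using what's in the box could make me call a good substrate poor. It's unsettled whether that reflects something about MCAK or a generally less active reagent, but my choice is the same either way. I'll also need antibodies to follow each substrate directly. I'll give all three proteins 75 µM untagged ubiquitin, include minus-ligase lanes, and rank them from samples taken before the reactions flatten out.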